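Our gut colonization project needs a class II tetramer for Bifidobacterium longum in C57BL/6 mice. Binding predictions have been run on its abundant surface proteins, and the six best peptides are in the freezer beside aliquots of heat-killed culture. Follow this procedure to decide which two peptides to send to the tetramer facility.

1. Give each group one peptide with adjuvant, and give controls adjuvant alone. Whole-bacterium priming can leave useful specificities below detection.
2. Harvest CD4 cells on day 12 for IFN-γ ELISpot, adding irradiated naive splenocytes to present antigen.
3. Offer killed Bifidobacterium, peptide and medium separately. The bacteria reveal whether processing yields the epitope that the expanded cells recognize.
4. Advance candidates only when both medium-subtracted responses exceed control values, since immunogenic peptides are not necessarily presented naturally.
5. Verify tetramers after oral colonization, because this screen has little validation across species.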